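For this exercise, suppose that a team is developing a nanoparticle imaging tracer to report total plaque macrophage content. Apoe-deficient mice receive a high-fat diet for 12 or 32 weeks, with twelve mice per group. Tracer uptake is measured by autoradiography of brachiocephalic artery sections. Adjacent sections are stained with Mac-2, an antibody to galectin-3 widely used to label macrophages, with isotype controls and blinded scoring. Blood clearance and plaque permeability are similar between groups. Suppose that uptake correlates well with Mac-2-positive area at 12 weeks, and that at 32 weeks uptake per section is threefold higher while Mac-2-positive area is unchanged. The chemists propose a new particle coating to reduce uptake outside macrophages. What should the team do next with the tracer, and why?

Recoating assumes that the extra uptake at 32 weeks lies outside macrophages. The observation is only that the tracer and the stain disagree, so either could be responsible.

Greater delivery is an unlikely explanation because clearance and permeability are similar. Scoring bias and nonspecific antibody binding are addressed by blinding and isotype controls. Differences between adjacent sections should add scatter, rather than a threefold shift across twelve mice per group.

Retention in necrotic core or matrix remains plausible, since both expand as plaques age. Each macrophage might also take up more particles. Both explanations, however, accept that unchanged Mac-2 area means unchanged macrophage content, and nothing has tested that.

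Mac-2 reports galectin-3. According to a small body of experimental evidence, that protein varies with cell state and is not equally expressed by all plaque macrophages. Twenty more weeks of disease could add macrophages that stain weakly or not at all. An isotype control cannot reveal missed cells, and agreement at 12 weeks does not validate the marker in advanced lesions. Positive area can also stay constant while cells become more densely packed. The tracer could therefore be correctly reporting total macrophages, and a coating tuned to restore agreement with Mac-2 could make it worse.

These explanations predict different things in tissue that the team probably already holds. Missed macrophages would place the excess signal over Mac-2-poor cells carrying other macrophage markers. Off-target retention would place it over acellular regions or other cell types. Greater uptake per cell would leave it over macrophages whose numbers had not risen.

The team should hold the coating unchanged and recount macrophages at both ages independently of galectin-3, aligning the counts with the autoradiographs. Nucleated cells positive for both CD68 and CD45 are a sensible measure, because plaque smooth muscle cells can acquire CD68. Undercounting by Mac-2 is a serious possibility rather than an established fact, but the case for checking first is strong. Recoating becomes justified only if the excess tracer proves to lie outside those macrophages.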